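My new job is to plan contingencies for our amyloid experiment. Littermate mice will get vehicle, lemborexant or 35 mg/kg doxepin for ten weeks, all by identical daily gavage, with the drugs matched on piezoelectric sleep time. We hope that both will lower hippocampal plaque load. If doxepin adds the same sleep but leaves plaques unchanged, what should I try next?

Unequal handling stress is the obvious worry, but every group gets the same gavage.

I'm less sure about treating equal readouts as equal effects, because a second contributor can fill in for a missing first. A mutant bacterium can provoke as much cytokine as its parent, probably because immune cells swallow more of it, hiding its weakness. Motionless waking may similarly fill out doxepin's sleep total. I could then spend months chasing a sleep-independent action of lemborexant when those mice simply slept longer.

Piezo can exaggerate sleep more for doxepin than for lemborexant, probably through sedation, so our match wouldn't rule out duration. I'll first record EEG/EMG in a subset under all three treatments, keeping our doses and timing, and score wake, NREM and REM hourly across both phases. If the confidence intervals allow a substantial gap between drugs in total or NREM sleep, I'll rematch by EEG before repeating the plaque comparison.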